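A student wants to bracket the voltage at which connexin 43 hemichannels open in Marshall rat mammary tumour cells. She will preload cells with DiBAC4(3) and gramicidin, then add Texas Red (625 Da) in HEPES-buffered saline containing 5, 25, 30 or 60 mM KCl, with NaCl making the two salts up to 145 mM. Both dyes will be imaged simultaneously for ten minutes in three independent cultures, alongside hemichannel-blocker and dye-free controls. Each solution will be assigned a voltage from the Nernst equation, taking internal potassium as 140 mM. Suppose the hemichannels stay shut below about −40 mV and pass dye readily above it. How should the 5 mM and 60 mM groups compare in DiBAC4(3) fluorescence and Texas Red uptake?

Gramicidin forms channels that conduct small monovalent cations, including both sodium and potassium. It favours potassium only a few-fold. During preloading, cells therefore lose potassium and gain sodium, and the membrane potential collapses. To set voltage with potassium in gramicidin-treated cells, the replacement cation must be one that cannot pass through the channel. DiBAC4(3) is an anion that enters depolarised cells and makes them brighter.

The potassium Nernst equation would assign roughly −89, −46, −41 and −23 mV to the four solutions at 37°C. On that basis, the 5 mM cells would be dim and exclude Texas Red, while the 60 mM cells would be bright and take it up.

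Those values require potassium to dominate the membrane's permeability and to remain at 140 mM inside. A small departure would only shift the estimated threshold, but here the departure is large. Every solution contains 145 mM of permeant cation, so exchanging sodium for potassium does little to the voltage. Even with internal potassium intact and a threefold preference for potassium, the 5 mM group would sit at only about −25 mV. As the internal ions exchange with the bath, all groups will move close to 0 mV, well above the opening threshold.

The 5 mM and 60 mM groups should therefore show similarly high DiBAC4(3) fluorescence and similar, ready Texas Red uptake. The blocker should reduce uptake in both, confirming the route of entry, but the series will not bracket the threshold.

She should replace NaCl with the chloride of an impermeant cation such as N-methyl-D-glucamine, including during gramicidin loading, or use valinomycin as a potassium-selective ionophore. She should then check the resulting voltages, ideally with a patch electrode, since open hemichannels will themselves pull the potential towards zero.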